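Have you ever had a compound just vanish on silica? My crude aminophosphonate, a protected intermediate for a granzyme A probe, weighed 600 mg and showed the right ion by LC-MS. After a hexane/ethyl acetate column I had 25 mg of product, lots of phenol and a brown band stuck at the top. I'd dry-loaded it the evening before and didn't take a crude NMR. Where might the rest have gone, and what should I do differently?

Aryl phosphonates can certainly be lost on silica, and the overnight dry load is a real suspect. However, my first bet is that much of the 600 mg was never product. LC-MS can show a convincing ion from a minor component, and if you used triphenyl phosphite, phenol is a normal by-product, so it doesn't prove decomposition.

1. The crude may have been mostly phenol, phosphite residues and aldehyde-derived tar, which would explain the brown band. Next time, take proton and phosphorus NMR spectra with a weighed standard. Expect product at roughly 15 to 25 ppm, triphenyl phosphite at 128 and diphenyl phosphite near 0. If conversion is poor, start with fresh aldehyde and phosphite. If yours is a lysine mimic made from Boc-protected 5-aminopentanal, change the aldehyde, since the mono-Boc form cyclises and the di-Boc form also condenses poorly with Lewis acids. Use 5-azidopentanal (potentially explosive, so keep the scale small and never distil it), and release the amine later with polymer-supported triphenylphosphine in wet THF.
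2. The product may have decomposed overnight. Damp silica can hydrolyse it to phenol and a monoester that stays at the origin, and very acid-sensitive protecting groups may also suffer. Load in a little dichloromethane or on Celite immediately before running a short, fast column.
3. Intact product may still be on the column. The basic side-chain mimics used for granzyme A can be quite polar even when protected, and poorly soluble compounds tail badly in hexane/ethyl acetate. A dichloromethane/acetone gradient often works better.

If you still have the column, flush it with ethyl acetate, then 10% methanol in dichloromethane, and concentrate promptly without heating. Extract a little of the brown band with aqueous acetonitrile and run LC-MS in both modes. A mass 76 below your product indicates loss of one phenyl, while tar alone points towards a poor reaction. You can also leave 1 mg of pure product on silica overnight and compare it with untreated material.

For the next batch, try skipping the column. Many Cbz-protected diphenyl aminophosphonates crystallise from methanol at −20 °C, leaving phenol in solution, and your 25 mg may provide seeds. Remove any acid first and keep base out. If it stays oily, use reversed-phase flash.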